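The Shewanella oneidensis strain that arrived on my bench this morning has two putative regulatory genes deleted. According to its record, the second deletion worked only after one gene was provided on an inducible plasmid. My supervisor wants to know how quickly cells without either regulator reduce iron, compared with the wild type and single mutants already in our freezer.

Get rid of the plasmid first, if the cells allow it. Needing it for construction does not show that they need it to live, and simply withholding inducer could leave enough regulator to disguise a defect.

I'll passage without selection or inducer, pick antibiotic-sensitive clones and verify them by PCR. I'll sequence the parent and the strain before and after curing, then test any stray mutation by restoring that gene and by disrupting it alone in the parent. If the null is healthy without suppressors, I'll measure iron reduction and growth without antibiotic or inducer. Depletion is my fallback.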